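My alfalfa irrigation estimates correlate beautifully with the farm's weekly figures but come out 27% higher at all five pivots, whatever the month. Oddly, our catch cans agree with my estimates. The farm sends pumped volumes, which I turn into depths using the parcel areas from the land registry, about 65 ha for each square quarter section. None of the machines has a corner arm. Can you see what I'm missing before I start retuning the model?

You're dividing the pumped volumes by the whole square, but each pivot waters only the circle inside it. That circle covers π/4 of the square, or about 51 ha of your 65. The depth on the watered ground is therefore 4/π, or 1.273, times what you calculated, which is your 27%. It also explains why the gap is the same at every pivot in every month, and why the catch cans agree with you. Leave the model as it is.

Recalculate the farm's depths using the irrigated area. Depth in millimetres is the volume in cubic metres divided by ten times the area in hectares. For example, 13,000 cubic metres is 20 mm over 65 ha but 25.5 mm over 51 ha. Multiplying your existing farm depths by 1.273 will do for a first look.

For the final comparison, a few details are worth getting right:

- Measure each circle on a midsummer satellite image, or take the wetted radius from the sprinkler chart. Expect about 400 m, and note that a 10 m error changes the area by about 5%.
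- Include any ground watered by an end gun, and subtract any sector the machine skips.
- Average your estimates over the same circle. If they come from imagery, use pixels well inside the edge so the dry corners don't dilute them.

A remaining difference of several percent is no reason to retune. Flow meters and catch cans both have errors of that size, and pumped depths often run a little above the catch because of drift and evaporation.

Store the irrigated area alongside the registry area in your records, and use it whenever you convert your estimates back to volumes, or you'll overstate the farm's water use by the same 27%. Any earlier calibration or water productivity figures that relied on the old depths should be rechecked too.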